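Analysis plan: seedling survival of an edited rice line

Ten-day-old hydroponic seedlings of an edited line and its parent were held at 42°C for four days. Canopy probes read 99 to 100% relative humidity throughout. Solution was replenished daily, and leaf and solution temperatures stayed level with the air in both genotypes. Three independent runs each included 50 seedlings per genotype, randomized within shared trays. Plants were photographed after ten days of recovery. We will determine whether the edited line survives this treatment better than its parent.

Multi-day heat assays can confuse water retention with other forms of tolerance when hot, unsaturated air draws water from shoots faster than submerged roots replace it. In that situation, a second, humid treatment is needed to interpret a genotype difference. Here the air was already practically saturated and the leaves were at air temperature. The vapor pressure deficit was therefore below about 0.1 kPa, leaving almost no evaporative demand. An ordinary survival comparison answers the question, and no additional humidity treatment is needed.

1. A scorer who does not know the genotypes will classify each seedling from its photograph. A plant will count as alive if it has produced new green leaf growth during recovery.

2. We will account for every seedling that entered the heat treatment. Plants lost through documented handling accidents will be listed and excluded before genotypes are revealed.

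3. We will tabulate survivors and totals by genotype, tray, and run. If nearly all plants of both genotypes lived, or nearly all died, we will report that the exposure offered little ability to distinguish them.

4. Within each run, we will calculate survival as 100 × survivors/total and subtract the parent's percentage from the edited line's percentage.

5. We will report all three differences, their mean, and a 95% confidence interval. With runs as the independent replicates, the interval is the mean ± 4.30 × s/√3, where s is the standard deviation of the differences.

6. An interval wholly above zero will be read as better heat survival in the edited line. An interval spanning zero will be reported as inconclusive, along with the range of effects it allows.

The conclusion will apply to young seedlings under this treatment. Identifying the protective mechanism or predicting fertility in the field would require separate work.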